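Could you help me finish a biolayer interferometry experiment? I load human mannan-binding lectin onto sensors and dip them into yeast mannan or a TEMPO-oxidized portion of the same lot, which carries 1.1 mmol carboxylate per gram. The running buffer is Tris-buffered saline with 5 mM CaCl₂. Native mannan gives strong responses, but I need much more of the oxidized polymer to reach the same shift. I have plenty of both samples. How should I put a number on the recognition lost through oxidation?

Measure both polymers across a calcium series before choosing that number. At 5 mM calcium, carboxylated mannan can look worse relative to native mannan than it does at 30 mM and above. Expect extra calcium to recover only part of the gap.

This can happen even though calcium vastly outnumbers your carboxylates. Bulk depletion is not required, since local calcium association, charge screening or a conformational change could be responsible. The evidence comes from bead sandwich assays and gives no correction factor, so establish the size on your sensors.

1. Prepare 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 at pH 7.4, with 5, 30 and 100 mM CaCl₂. Keep each level constant through baseline, association and dissociation.
2. Run twofold dilutions of both polymers in every buffer, going well below saturation. Match the lectin loading and reading time.
3. Subtract buffer blanks and lectin-free reference sensors at each level. Confirm that EDTA in excess of calcium abolishes binding.
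4. At each level, calculate R as the oxidized concentration divided by the native concentration giving the same unsaturated response. If R falls while the native curve stays fixed, part of the deficit depends on the buffer.
5. Make your main comparison at the lowest calcium level where R plateaus, adding levels if needed. Only this remaining gap is a loss that calcium cannot reverse. Report the whole series.
6. Compare 30 mM calcium with 5 mM calcium plus 75 mM extra NaCl, which has the same ionic strength. Equal recovery suggests general charge screening.

Before attributing the remainder to shorter chains, measure molar mass by size-exclusion chromatography with light scattering. Treat R as relative assay potency, since it does not give affinity per residue. High calcium is a diagnostic condition, so include about 1.2 mM free calcium if you also want to predict behavior in blood.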